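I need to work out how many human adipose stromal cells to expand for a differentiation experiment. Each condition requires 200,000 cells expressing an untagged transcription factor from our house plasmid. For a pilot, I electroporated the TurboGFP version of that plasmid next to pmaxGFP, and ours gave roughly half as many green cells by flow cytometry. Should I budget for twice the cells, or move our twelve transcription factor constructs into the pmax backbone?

Hold off on both, because your pilot changed the fluorescent protein along with the backbone. Although the two GFPs are close relatives, TurboGFP gives dimmer cells, and more of them vanish into autofluorescence. Your plasmid could be reaching just as many cells, and any advantage from the kit's GFP will be lost when a transcription factor replaces it.

Make one construct before making twelve. Put your exact TurboGFP insert, including its translation start context, into the pmax backbone in place of the original reporter. Electroporate equimolar amounts of your plasmid, this construct and pmaxGFP into the stromal cells on several days, gating on cells given a nonfluorescent plasmid.

Within each day, divide your plasmid's percent positive and intensity by those of the new construct. Ratios near one give you no reason to move the collection. If they are consistently lower, test the promoter and intron first.

Then divide 200,000 by your chosen vector's positive fraction and allow for electroporation losses. If the green population merges with the negative peak, that fraction probably undercounts expressers, so treat the budget as approximate.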